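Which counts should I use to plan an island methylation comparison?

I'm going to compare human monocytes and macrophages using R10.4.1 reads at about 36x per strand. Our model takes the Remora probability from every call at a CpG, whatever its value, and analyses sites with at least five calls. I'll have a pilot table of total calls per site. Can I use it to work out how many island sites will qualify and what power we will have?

Use the total calls per site, just as you propose. Your model accepts every probability, so those totals are the depth it will actually receive.

Totals become misleading when a pipeline discards low-confidence calls before applying its minimum. With Remora on R10.4.1, that step removes CpG-island sites disproportionately, even when mean coverage looks ample. People running such a pipeline need to count, in each genomic context, the sites that qualify before filtering and fail afterwards. Your workflow has no such step, so the two counts would be identical. Switching callers in order to keep all the calls would also be unnecessary, because you already keep them.

Select the island sites in your pilot table, handle strands as you will in the final comparison, and count those with five or more calls. Report the others as having insufficient coverage. Then feed the per-site totals into your normal power calculation for this model, along with the variation between samples and the difference you hope to detect. Go ahead with the pipeline you have.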